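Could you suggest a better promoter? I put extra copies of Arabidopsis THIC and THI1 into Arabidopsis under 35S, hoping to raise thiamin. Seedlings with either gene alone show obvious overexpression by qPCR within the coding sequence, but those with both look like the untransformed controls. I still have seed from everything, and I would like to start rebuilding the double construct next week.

Hold off on rebuilding, because those plants could already have over ten times the normal free thiamin. With both genes added, the native copies apparently quiet down, even THI1, which lacks THIC's riboswitch. Your primers read both sources, so the sum can look unchanged.

Resow, and harvest RNA and metabolites together at one time of day. Amplify a transcribed stretch unique to each transgene, checking that wild type stays blank. Measure free thiamin and its mono- and pyrophosphate individually by LC–MS/MS. Suspect silencing only if transgene RNA is missing and metabolites look ordinary.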